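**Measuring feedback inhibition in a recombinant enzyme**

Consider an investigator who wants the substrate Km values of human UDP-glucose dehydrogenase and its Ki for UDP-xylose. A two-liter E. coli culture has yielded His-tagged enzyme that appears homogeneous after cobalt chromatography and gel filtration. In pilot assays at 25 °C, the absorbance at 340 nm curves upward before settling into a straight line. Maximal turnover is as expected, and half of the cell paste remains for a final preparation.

The decisive step is to wash the resin-bound enzyme with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. This releases UDP-4-keto-xylose, a bacterial metabolite that remains attached through high salt, dialysis and gel filtration. It produces the seemingly intrinsic lag and raises apparent Km about twofold for UDP-glucose and far more for NAD+, while barely affecting maximal turnover.

Apply the borate, free of glycerol, after the usual washes, and continue until the 260 nm peak ends. Elute with 300 mM imidazole in phosphate buffer and dialyze.

Removal must then be verified. Scan a sample at about 7 mg/mL, boil it for one minute, cool it, centrifuge it and scan the supernatant. At 1 cm, nucleotide molarity (supernatant A262/9,820) should be negligible beside subunit molarity (the decrease in A280/50,600). The lag should also be gone.

Added UDP-xylose restores the lag, so measure inhibited rates after it ends and before 10% substrate depletion. Fit at least three saturation curves globally to the Hill equation, with apparent Km = Km(1 + [I]/Ki) and a separate Hill coefficient for each. Expect a Ki of roughly 0.4 µM.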